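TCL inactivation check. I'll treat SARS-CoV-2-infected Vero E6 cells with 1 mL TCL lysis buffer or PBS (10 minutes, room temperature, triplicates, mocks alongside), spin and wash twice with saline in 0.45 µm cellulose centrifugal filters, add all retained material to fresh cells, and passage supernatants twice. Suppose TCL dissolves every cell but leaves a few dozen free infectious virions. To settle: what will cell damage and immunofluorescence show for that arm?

I need to follow where the surviving virions go. SARS-CoV-2 is roughly 0.1 µm across, well below the 0.45 µm pore size. With every cell dissolved, free virions pass into the filtrate along with the TCL, and two washes remove stragglers. I'm culturing only what stays behind.

Could enough stick to the membrane or debris to start an infection? An occasional particle might, but starting from a few dozen, I'm unlikely to have one stay through both washes, come off again and infect. Passaging cannot amplify virus I've discarded.

My PBS arm won't expose this loss, because intact infected cells stay on the filter and seed the fresh culture. It should show strong damage and staining even if free virus recovery is zero.

So I expect the TCL arm to look like the mocks, with no viral cell damage and negative immunofluorescence through both passages, despite incomplete inactivation. I'd instead remove the buffer with a compatible ultrafiltration membrane that retains virions, around 100 kDa, and confirm that a few dozen infectious units of free virus survive the cleanup and remain detectable in washed mock lysate. Until then, I'd treat both lysates and filtrates as infectious.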